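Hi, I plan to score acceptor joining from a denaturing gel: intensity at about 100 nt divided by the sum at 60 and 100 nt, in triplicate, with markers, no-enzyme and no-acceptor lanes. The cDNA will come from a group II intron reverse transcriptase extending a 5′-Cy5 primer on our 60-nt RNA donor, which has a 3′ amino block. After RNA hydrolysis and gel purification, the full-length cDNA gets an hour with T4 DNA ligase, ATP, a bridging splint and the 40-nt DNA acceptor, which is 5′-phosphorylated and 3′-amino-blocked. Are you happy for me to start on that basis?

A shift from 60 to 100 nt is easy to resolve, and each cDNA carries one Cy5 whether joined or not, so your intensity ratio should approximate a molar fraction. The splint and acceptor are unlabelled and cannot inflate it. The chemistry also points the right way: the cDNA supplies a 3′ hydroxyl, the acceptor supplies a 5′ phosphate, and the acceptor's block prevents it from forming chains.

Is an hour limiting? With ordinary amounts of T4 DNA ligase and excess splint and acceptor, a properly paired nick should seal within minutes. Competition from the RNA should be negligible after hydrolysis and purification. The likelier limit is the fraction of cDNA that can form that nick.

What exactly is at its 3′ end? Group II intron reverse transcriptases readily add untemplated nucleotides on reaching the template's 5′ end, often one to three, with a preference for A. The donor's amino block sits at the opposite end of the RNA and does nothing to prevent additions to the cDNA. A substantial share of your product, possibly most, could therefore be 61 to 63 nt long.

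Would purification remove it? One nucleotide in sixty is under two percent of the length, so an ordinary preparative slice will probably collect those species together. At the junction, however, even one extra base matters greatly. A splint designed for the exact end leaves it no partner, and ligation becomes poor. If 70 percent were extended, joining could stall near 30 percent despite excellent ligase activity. Would that make your number wrong? You are asking what fraction of this cDNA joins the acceptor. A molecule with an awkward end that fails to ligate really is unjoined, and it stays near 60 nt, where your denominator counts it. The yield might be low, but the gel would report it correctly.

The ratio would mislead if something without acceptor ran near 100 nt. The reverse transcriptase can make longer products by switching templates, but you cut out the full-length cDNA first, leaving those products, the enzyme and free primer behind. The acceptor only arrives afterwards. Nor can the ligase join two cDNAs or close one into a circle, because Cy5 occupies the 5′ end. Any long contaminant that survived purification would show in the no-acceptor lane, and any complex held together only by the splint would show in the no-enzyme lane.

So yes, start as planned, with the one-hour ligation in triplicate and both controls. Include any slightly extended cDNA when you measure the 60-nt band, and report the ratio as the fraction of this preparation joined to acceptor.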